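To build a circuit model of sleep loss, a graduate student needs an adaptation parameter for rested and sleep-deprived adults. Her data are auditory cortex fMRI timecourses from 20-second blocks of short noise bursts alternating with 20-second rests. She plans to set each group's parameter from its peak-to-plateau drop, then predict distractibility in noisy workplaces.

**1. Why might her parameters differ even if adaptation is identical?**

The plateau reflects each burst's net area, including the undershoot that overlaps later bursts. In a linear model, one second at 1 followed by three seconds at −0.20 has area 0.40. Changing the tail to −0.14 gives 0.58, lifting the plateau about 45% while barely altering onset. Her model would mislabel this as adaptation and carry the mistake into its predictions.

**2. What should she do before fitting?**

She should extract each person's mean percent change at 4–6 s (transient), 12–20 s (sustained) and, crucially, 26–30 s (offset) from block onset. She should then compare sustained responses in subgroups with similar offsets and fit sustained ~ group + transient + offset.

**3. When are separate parameters defensible?**

They become credible if the gap remains with comparable transients and offsets. A vanishing gap is inconclusive, since adjustment can discard real effects too. The undershoot account has had little testing and depends on timing, so she should also simulate her burst train, varying only the undershoot.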